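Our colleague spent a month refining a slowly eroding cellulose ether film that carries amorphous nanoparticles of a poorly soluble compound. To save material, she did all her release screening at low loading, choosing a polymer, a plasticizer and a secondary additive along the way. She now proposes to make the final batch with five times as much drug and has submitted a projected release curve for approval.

Optimizing at low loading and extrapolating is customary, but it assumes that the film behaves similarly when full. Here it may release only a few percent, amounting to less drug than the dilute film gave. The suspected cause is supersaturation followed by precipitation within the long-lasting gel.

Before approval, she should cast a small batch at full loading and test it against the dilute version. She should use low calibration standards, time disintegration in simulated saliva, and express the curves as both percentages and mass per area. Comparing dose per volume with measured solubility will show whether the medium is limiting.

If the mass has fallen, her first move should be to a faster-disintegrating base, such as hydroxypropyl or pregelatinized starch, followed by checks of uniformity and storage crystallinity. Revisiting the plasticizer is unlikely to help, and her additive's benefit may not survive the increase.

Support for this pattern is limited. Intermediate loadings, together with assay and X-ray diffraction of spent films, will help establish whether it applies to her compound.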